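To measure the trickle of sodium into a resting neuron, physiologists block it with gadolinium and see how much current disappears. When external calcium and magnesium are low, however, gadolinium also seems to block an unidentified current running the other way. The two partly cancel, and the trickle looks too small.

A subtraction reports everything that a drug changes, whatever the label on the bottle says.

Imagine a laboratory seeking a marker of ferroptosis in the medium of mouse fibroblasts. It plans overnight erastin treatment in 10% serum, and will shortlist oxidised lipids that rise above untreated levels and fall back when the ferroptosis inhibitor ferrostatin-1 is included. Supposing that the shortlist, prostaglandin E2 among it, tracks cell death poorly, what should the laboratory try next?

The shortlist rests on just such a subtraction, with ferrostatin-1 in place of gadolinium. The hidden second target is the normal prostaglandin output of healthy cells, which the drug can reduce, possibly because making prostaglandins requires lipid peroxides. Unlike the opposing current, this output adds to the signal, so the error runs toward overestimation. A lipid could qualify merely because the drug turns down its production in any cell.

Before hunting for new candidates, retest the old ones with two more conditions alongside the original three: ferrostatin-1 alone, and medium incubated without cells. Keep serum and timing identical. Falling back to untreated levels does not establish dependence. If erastin raises a lipid by the same factor over ferrostatin-1 alone as it normally does over untreated cells, its link to ferroptosis remains unresolved. Also require induced cultures to exceed the cell-free medium before calling anything released, because many of these lipids arrive with the medium and linger when dying cells stop consuming them.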